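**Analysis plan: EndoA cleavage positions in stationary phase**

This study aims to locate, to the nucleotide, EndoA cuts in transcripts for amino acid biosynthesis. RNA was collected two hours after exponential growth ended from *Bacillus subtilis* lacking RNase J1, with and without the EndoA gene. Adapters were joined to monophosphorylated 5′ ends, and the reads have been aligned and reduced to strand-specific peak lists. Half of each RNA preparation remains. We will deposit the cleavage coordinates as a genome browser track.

Raw peak coordinates would misplace these cuts. EndoA generates 5′-hydroxyls, which escape ligation until an unidentified cellular activity removes two nucleotides and uncovers a monophosphate. The true start therefore has few or no reads.

For each EndoA-dependent cluster whose first clear peak is at p, we will provisionally assign the first nucleotide after cleavage to p − 2 on the plus strand, or p + 2 on the minus strand. Later peaks will be flagged as possible repeated trimming. We will verify assignments on the remaining RNA by end-enriched sequencing with cDNA circularization.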